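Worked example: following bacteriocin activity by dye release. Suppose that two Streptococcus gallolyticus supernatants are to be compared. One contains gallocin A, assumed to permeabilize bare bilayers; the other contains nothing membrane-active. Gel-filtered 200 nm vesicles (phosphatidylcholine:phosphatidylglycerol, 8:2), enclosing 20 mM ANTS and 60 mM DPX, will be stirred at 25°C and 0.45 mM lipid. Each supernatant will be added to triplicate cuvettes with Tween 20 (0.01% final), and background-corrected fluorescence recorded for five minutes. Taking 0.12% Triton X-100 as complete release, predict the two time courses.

Inside the vesicles, concentrated DPX quenches ANTS. When the two escape, dilution relieves the quenching, so gallocin A should make fluorescence rise while the inactive supernatant leaves it near baseline.

Could the Tween 20, being a detergent, empty the vesicles by itself and erase that difference? At 0.01% it is roughly 80 μM, only a little above its critical micelle concentration in water, and here it partitions into 450 μM lipid. Even if all of it entered the membranes, there would be fewer than one detergent molecule per five lipids, well short of what is needed to dissolve them. It might cause a little slow leakage, but both sets of cuvettes receive the same dose, and it would have to release most of the dye within five minutes to hide the bacteriocin's effect. That is unlikely at this ratio.

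Express each trace as percentage release, 100 × (F − F₀)/(F_Triton − F₀), where F₀ is the starting fluorescence. The gallocin A traces should climb soon after addition and then bend towards a plateau at or below 100%, with the rate and extent depending on how much peptide is present. The inactive traces should stay close to zero, with at most a slight upward drift, until Triton takes them abruptly to 100%. The expected contrast between a rising curve and a nearly flat one holds.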